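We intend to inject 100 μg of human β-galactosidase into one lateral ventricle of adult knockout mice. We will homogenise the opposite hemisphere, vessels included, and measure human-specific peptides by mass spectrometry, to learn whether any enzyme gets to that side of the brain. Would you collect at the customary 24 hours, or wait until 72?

Sampling once and early can turn a delay into an apparent failure, as when a TANGO2-family protein is scanned before its slow heme-binding signal develops. Your enzyme has such a lag: after one dose, it stains mainly around vessels at 24 hours and in hippocampal neurons only at 48.

To mislead you, however, the slow step must be one that your answer depends on. The neurons may well be unstained when you collect, but a homogenate yields the same peptides whether the enzyme sits beside a vessel or inside a neuron. You are asking about bulk spread, which is detectable throughout the brain within a day. Collect at 24 hours and process the tissue as usual.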